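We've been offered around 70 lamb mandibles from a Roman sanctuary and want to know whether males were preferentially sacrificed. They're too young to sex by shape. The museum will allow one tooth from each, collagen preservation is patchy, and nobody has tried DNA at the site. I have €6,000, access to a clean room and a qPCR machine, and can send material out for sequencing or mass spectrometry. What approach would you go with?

I'd use shallow shotgun sequencing, starting with a pilot. It gives sex from X chromosome dosage and also separates lambs from kids, which are easily confused. Patchy collagen is a warning, but doesn't rule out usable DNA.

1. Make sure each mandible is a different animal, using side, size and tooth wear. Photograph and record age before removing the best preserved tooth.

2. Pick ten teeth spanning the contexts and preservation, and allow about €1,000. Take 30 to 50 mg of root or dentine, keeping the enamel intact as your fallback.

3. Use a silica extraction designed for short fragments, with blanks, and go gently on bleach or predigestion because immature roots are thin. Make double-indexed libraries, using your qPCR to set cycle numbers.

4. Sequence one to two million reads each and check for ancient DNA damage. Around 10,000 unique mapped reads usually suffices. X to autosome ratios are theoretically 0.5 in males and 1 in females, but both can run low on the sheep reference Oar_v4.0. Human cutoffs then leave females unassigned, creating a false male excess. Plot your ratios and set cutoffs between the two clusters, checking them with public ram and ewe reads shortened and processed like yours.

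5. If at least six or seven work, process the rest. You'd have about €80 per tooth, which is feasible with libraries made in house and pooled sequencing, but get quotes first.

If DNA fails, spend the remainder on enamel amelogenin peptides by LC-MS/MS, since they survive much better. The method is less established in sheep than in humans, so have the lab demonstrate it blind on known rams and ewes first, and ask about incompletely mineralised crowns. Sexing by qPCR is cheaper, but I'd consider it only with excellent preservation, short targets and replicates, because Y dropout makes males look female.

Keep in mind that you can only detect a fairly strong preference. With 50 sexed animals, you need about 33 males to differ significantly from an even ratio. Herders also routinely cull surplus male lambs, so an excess could reflect supply rather than ritual choice. A comparison with similarly aged lambs from a nearby settlement would strengthen the argument considerably.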